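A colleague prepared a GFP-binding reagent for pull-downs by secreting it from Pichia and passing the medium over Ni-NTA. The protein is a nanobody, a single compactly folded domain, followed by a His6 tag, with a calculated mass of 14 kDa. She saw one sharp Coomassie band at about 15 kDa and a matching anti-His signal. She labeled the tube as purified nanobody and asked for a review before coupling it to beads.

Her assignment is reasonable, and she can proceed.

Nickel-purified material from yeast medium becomes hard to identify when the protein has long disordered regions rich in serine and threonine. Proteases can cut those regions, and O-mannosylation can make the remaining pieces run far above their true size. A piece with clustered histidines may even copurify after losing its tag.

Her protein is one compact domain, so it lacks the long exposed region that would produce such a fragment. The observations agree with this. The band is sharp, the 1 kDa difference is within the ordinary error of a gel, and the blot shows the tag on the band itself. Edman sequencing, mannosidase digestion and a protease-deficient strain are not warranted for this use.

She should finish in the usual order. First, she should check a generously loaded lane of each fraction and pool those that are clean, because contaminating proteins would also attach to the beads.

Second, she should exchange the pool into the recommended coupling buffer. For NHS-activated beads, this means removing imidazole and avoiding Tris or glycine, which interfere with the reaction.

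Third, she should measure absorbance at 280 nm against that buffer. The molar concentration is the absorbance divided by the product of the path length and the calculated molar extinction coefficient. The 14 kDa value is appropriate for converting to mass.

Fourth, she should couple at the supplier's recommended loading, quench the remaining reactive groups and wash the beads.

Finally, she should test a small portion with a GFP-containing lysate, alongside quenched beads carrying no nanobody. Comparing input, unbound and bound fractions will show whether capture is specific. If it is, the batch can go into service, with its record stating the apparent mass, anti-His reactivity and binding activity.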